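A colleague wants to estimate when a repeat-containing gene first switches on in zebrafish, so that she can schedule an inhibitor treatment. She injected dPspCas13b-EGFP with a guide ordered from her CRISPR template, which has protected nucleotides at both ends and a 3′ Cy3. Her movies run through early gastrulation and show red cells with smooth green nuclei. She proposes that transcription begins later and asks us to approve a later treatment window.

These movies cannot set the window, because the guide may be unable to report transcription at any stage. Its 3′ end is the direct repeat that PspCas13b must recognize, and Cy3 at that position can prevent labeling altogether. Red cells establish delivery only. The habit of modifying both ends comes from Cas9 and should not be carried over.

She should first replace the guide. Cy3 belongs on the 5′ spacer end, optionally with 2′-O-methyl phosphorothioate on the first three nucleotides, and the repeat should be entirely native. Spacer-end modification usually improves contrast, which matters for catching faint early sites. Protection alone on the repeat has not been shown to be harmful, but it is unnecessary through gastrulation.

The evidence implicating the dye is narrow, so she should test the replacement beside unmodified and non-targeting guides at a stage when single-molecule FISH shows active transcription. She can then repeat the time course, record when non-nucleolar nuclear puncta first appear in the EGFP channel, and check that onset by FISH before scheduling the inhibitor.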